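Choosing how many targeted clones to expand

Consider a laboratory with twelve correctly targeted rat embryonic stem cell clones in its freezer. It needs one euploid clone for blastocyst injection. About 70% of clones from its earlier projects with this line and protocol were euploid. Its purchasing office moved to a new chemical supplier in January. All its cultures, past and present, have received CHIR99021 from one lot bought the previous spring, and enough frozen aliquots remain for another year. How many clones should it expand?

A euploidy rate describes a cell line in the particular reagents used to grow it. In rat embryonic stem cells, CHIR99021 from another supplier can roughly double aneuploidy, or worse, in about three passages, despite similar stated purity and normal growth. After such a change, earlier rates should be set aside until a culture divided between the two products has been karyotyped.

Here, every culture has received the same lot. The new purchasing arrangement has not changed the inhibitor in the medium, so the laboratory can plan from its records in the ordinary way.

1. Take the established fraction of euploid clones, p = 0.70, as the chance that any one clone will be suitable.
2. Decide what risk of finding no suitable clone is tolerable. Five percent is reasonable when more clones are waiting in the freezer.
3. Calculate that risk for k independent clones as (1 − p)^k. Two clones leave a risk of 9%, and three leave a risk of 2.7%. Three therefore suffice.
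4. Thaw three clones that arose from separate colonies and expand them in the usual medium, keeping passages to a minimum. Leave the other nine frozen.
5. Prepare G-banded metaphases from each clone, score them, and compare the euploid fraction with the facility's injection threshold. Write the inhibitor's supplier and lot beside each result.
6. Inject a clone that passes. If none does, thaw the next three.

The calculation is approximate, because 70% is itself an estimate and clones from one parental culture can share an abnormality. The frozen reserve covers that uncertainty, and the routine karyotype protects the injection. A comparison of inhibitor sources would add nothing to this project. It becomes relevant when the laboratory orders replacement compound, and is best done while some of the present lot remains to serve as a control.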